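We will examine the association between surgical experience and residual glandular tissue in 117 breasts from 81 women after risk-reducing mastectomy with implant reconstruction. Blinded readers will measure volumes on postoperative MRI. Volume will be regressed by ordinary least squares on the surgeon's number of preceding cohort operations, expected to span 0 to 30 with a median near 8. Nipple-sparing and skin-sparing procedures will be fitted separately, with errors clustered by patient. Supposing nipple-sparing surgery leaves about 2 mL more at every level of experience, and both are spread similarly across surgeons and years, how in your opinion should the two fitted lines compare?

I'll follow the tissue from the operation to the regression. Some gland stays beneath the skin flaps in either procedure, and nipple-sparing surgery also leaves tissue behind the nipple. That remnant then becomes a volume on MRI, where thin layers could be missed and scar or the nipple itself could be counted as gland. Readers can see whether a nipple is present, so blinding cannot hide the procedure. Still, an error shared by both procedures cancels from the gap, and a constant error in one changes only its height. To alter the relative slopes, the error would have to vary with experience differently for the two procedures. With readers blinded and similar distributions across surgeons and years, I see little reason for that.

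Next, each volume is paired with an operation count. With a median near 8 and a maximum of 30, the few late operations have extra leverage, and I wonder whether they could tilt a line. They could add noise, but the range is modest. As a rough estimate, with about 60 breasts per fit and a standard deviation of 8 operations, one breast at 30 lying 3 mL off the trend would move the slope by about 0.02 mL per operation. It would take several such cases, or a gross outlier, to erase the overall separation. Even if the true learning curve flattens, both groups sample it similarly, so their straight-line approximations should have the same expected slope. Clustering by patient then changes the standard errors without moving either line.

I therefore expect two approximately parallel lines, with the nipple-sparing line about 2 mL higher throughout, including at the intercept. If experience reduces residual tissue, both should fall at about the same rate in mL per operation, with the gap least precisely estimated near 30.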